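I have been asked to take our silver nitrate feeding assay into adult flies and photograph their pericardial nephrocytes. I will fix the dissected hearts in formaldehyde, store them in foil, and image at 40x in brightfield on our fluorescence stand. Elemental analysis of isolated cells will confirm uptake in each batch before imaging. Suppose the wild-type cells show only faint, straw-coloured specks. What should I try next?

The obvious fear is that adults eat too little silver, but the elemental analysis will already have shown that it reached the cells.

What remains is that I am detecting a substance by its tint, and tint can reflect exposure to light as much as quantity. A deposit kept dark may be plentiful yet barely visible. In fixed larval garland cells, yellowish silver inclusions turn permanently brown under brief UV, probably through reduction to metal. My foil could be preserving the faint form, leading me to abandon a usable assay.

Adult cells may differ, so I will test one spare heart. I will photograph it, then repeat after cumulative totals of 5, 10, 20 and 40 seconds of mercury-lamp light through the DAPI cube. Silver-free cells given the same light should show no brown granules. If only the fed cells develop them, I will give every sample the shortest exposure that completes the darkening before taking its brightfield picture.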